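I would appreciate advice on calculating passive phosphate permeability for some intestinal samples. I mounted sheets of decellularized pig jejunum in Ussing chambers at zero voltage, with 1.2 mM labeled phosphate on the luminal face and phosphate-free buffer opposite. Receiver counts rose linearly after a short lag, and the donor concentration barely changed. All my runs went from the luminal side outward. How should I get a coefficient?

Your counts arise as phosphate diffuses through the water-filled matrix, becoming linear once a steady gradient forms. In living intestine, even saturated carriers can add considerable flux at 1.2 mM, so you would reverse the gradient before calling it passive. Your sheets are decellularized, which leaves no cells to transport anything, and one direction is enough. Fit the slope after the lag and use P = (dQ/dt)/(A·C). With the slope in nmol/s, exposed area A in cm² and C equal to 1,200 nmol/cm³, you obtain the matrix permeability in cm/s.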